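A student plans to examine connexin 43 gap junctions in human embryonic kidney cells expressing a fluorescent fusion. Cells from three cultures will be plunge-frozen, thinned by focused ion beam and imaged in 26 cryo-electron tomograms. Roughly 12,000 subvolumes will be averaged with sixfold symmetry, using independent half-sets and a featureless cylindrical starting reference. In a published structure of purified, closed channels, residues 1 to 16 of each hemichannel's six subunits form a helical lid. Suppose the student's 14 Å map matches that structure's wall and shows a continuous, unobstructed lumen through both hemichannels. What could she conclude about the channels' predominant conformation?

The interpretation depends on whether a lid would be visible at 14 Å. Individual helices would not be resolved, but detecting their combined mass is much easier. Six segments of 16 residues make 96 residues, or roughly 11 kDa per hemichannel. That is about 13,000 Å³ of protein, equivalent to a ball roughly 30 Å across, gathered at the pore entrance. Even spread into a flatter lid, it would blur into a plug or pronounced constriction rather than disappear. She can illustrate this by filtering the closed structure to 14 Å and displaying it beside her map.

The processing should preserve such a feature. The lid shares the imposed sixfold symmetry, so symmetry averaging would reinforce it. The featureless reference supplies no detailed gate structure, and the matching wall shows that the alignment has recovered the channel's real shape. If most channels carried the ordered lid, the average would show it.

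An average can conceal a closed minority, and this map cannot locate the displaced N termini precisely or measure conductance. She can nevertheless conclude that the tagged channels in these cells predominantly lack the lid-closed arrangement of the purified structure and adopt an open-pore conformation, with an unobstructed passage through both hemichannels at this resolution.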